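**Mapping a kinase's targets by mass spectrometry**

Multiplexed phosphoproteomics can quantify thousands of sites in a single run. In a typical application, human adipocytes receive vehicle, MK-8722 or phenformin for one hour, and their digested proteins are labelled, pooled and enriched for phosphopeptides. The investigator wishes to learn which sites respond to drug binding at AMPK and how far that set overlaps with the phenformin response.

The comparison is informative only if the two treatments act by different routes. Choosing 10 µM MK-8722 to maximise fold changes undermines that condition, since it can then compromise mitochondria and elevate AMP, as phenformin does. The overlap becomes inflated, and deeper coverage or additional replicates cannot correct it.

Before labelling anything, treat adipocytes with half-log steps from 0.1 to 10 µM under the final culture conditions. Measure ACC, raptor and AMPK Thr172 phosphorylation by immunoblot. Carry forward the first dose in the ascending series that gives strong substrate signals with nearly basal Thr172. A flat Thr172 signal is compatible with successful allosteric activation, whereas a rising one raises suspicion of stress. Around half of that rise may be AMP-dependent at only a few micromolar.

A suitable dose is likely to be at or under 1 µM, although evidence across cell types is limited. Nucleotide extracts permit a further check through energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP), bearing in mind that AMPK can buffer mild deficits.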